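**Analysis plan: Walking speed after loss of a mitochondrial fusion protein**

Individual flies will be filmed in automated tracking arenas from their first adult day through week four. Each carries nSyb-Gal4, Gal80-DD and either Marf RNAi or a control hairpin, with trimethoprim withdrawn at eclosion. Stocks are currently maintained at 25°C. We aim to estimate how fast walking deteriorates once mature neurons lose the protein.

Only flies reared through pupation at 18°C on 1 mM trimethoprim, then housed on plain food at 25°C, will enter the analysis. Warmer rearing permits substantial early RNAi, which a tracker cannot distinguish from rapid adult degeneration.

Before fitting speed against age, we will compare genotypes for day-1 climbing and speed, and for mitochondrial fragmentation in larval and day-1 neurons. Clear early defects will rule out a purely adult interpretation, whatever reporters or eclosion counts suggest. Because this schedule has had little validation, we will first examine larvae at both temperatures, with and without drug.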